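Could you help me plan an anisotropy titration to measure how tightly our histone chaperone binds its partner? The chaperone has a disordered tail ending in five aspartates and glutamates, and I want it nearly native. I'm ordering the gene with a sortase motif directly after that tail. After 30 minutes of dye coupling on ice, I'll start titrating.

Before ordering, add one glycine between tail and motif, or you may have little labeled chaperone to titrate. Acidic residues directly before the motif can make ligation slow and incomplete, however flexible the tail. Replace the cold incubation with about four hours at room temperature. A ten-residue glycine-serine spacer can cut this to roughly half an hour, but is less native. These timings rest on limited evidence and assume a large excess of partner, so follow your dye reaction by intact mass until product levels off. Then purify and titrate.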